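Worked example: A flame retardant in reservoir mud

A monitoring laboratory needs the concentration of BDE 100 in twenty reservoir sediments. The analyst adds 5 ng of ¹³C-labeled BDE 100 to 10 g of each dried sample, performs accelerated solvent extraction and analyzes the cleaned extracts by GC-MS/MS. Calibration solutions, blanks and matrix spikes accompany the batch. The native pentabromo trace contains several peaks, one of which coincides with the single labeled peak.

Select the native peak that coelutes with the label, and integrate it alone. Confirm its identity with the second transition, then divide its area by the labeled area to obtain R. Fit the calibration solutions to R = a × (native/labeled concentration ratio) + b. With the amounts used here, the concentration in ng/g is [(R − b)/a] × 5/10. Review the blanks and report recoveries in the ordinary way.

A similarly named analyte requires different handling. In LC-MS/MS work on the hydroxylated compound 6'-OH-BDE 100, both analyte and label partly transform into an unidentified OH-pentaBDE that elutes a little earlier. Accelerated solvent extraction promotes the change, and parent and product areas must then be added within each channel before the ratio is taken. The telltale sign is a second labeled peak in extracted spikes.

The present analyte, however, is BDE 100 itself, and its label comes through extraction as one peak. There is no product to add back. Neighboring native peaks may be other congeners, such as BDE 99, and including them would overstate the result.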